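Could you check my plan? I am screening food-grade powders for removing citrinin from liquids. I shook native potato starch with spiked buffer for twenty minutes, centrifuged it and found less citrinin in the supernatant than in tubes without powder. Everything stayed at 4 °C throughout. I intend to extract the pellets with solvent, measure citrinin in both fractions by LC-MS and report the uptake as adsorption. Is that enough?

Calling this decrease covalent binding would be a mistake, and your adsorption reading is the sensible one. Conjugates become a concern when citrinin is heated with starch. That calls for real starch rather than methyl glucoside, an α-amylase digest and a search for decarboxylated products such as m/z 369.154. Your tubes stayed at 4 °C, so that thermal chemistry does not apply. Go ahead with solvent extraction, use matrix-matched calibration, correct for liquid trapped in the pellets and check that the two fractions add up to the powder-free control.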